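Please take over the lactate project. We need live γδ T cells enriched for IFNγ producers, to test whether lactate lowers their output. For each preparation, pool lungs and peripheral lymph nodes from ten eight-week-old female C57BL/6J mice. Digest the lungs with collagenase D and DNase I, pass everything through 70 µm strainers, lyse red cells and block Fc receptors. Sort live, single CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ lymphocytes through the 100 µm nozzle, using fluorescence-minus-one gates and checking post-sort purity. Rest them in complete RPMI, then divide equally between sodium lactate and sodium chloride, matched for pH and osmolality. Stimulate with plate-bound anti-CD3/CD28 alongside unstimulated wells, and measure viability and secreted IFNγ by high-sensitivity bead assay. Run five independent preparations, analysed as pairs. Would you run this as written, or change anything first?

I started with whether the gate captures the cells you want. C57BL/6J mice express the NK1.1 antigen, and among γδ T cells it marks a subset strongly biased towards IFNγ rather than IL-17. It misses some producers, but you need enrichment rather than complete recovery. Requiring CD3 and TCRδ excludes conventional NK cells and αβ NKT cells, and the purity check guards against carryover. Collagenase D is relatively gentle on these markers, so I see little risk of digestion distorting the gate.

Yield is the main practical constraint. My rough estimate is several thousand to a few tens of thousands of cells from ten mice. That should support a small number of low-volume wells with a high-sensitivity bead assay. Lung cells undergo digestion while node cells do not, and their proportions will vary between preparations, but each pool is divided after sorting, so both arms receive the same mixture. Likewise, staining CD3 and TCRδ could partly activate the cells, but the rest period reduces this and the unstimulated wells would reveal it.

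I also considered whether the treatments differ in anything besides the anion. Sodium load, acidity and osmolality can each alter T cell output, and your matched sodium chloride arm addresses all three. The extra chloride is modest against what RPMI already contains. Serum contributes some lactate to both arms, which simply makes this a test of added lactate. Lower IFNγ could reflect cell death, but you measure viability alongside it. Slower proliferation could contribute during a long stimulation, although that would still be reduced output from equal starting numbers, which is the question you pose. Plate-bound antibodies also avoid indirect effects through antigen-presenting cells.

I would run this as written. I am fairly confident that the risk of a misleading comparison is low, and the main uncertainty, cell yield, will be apparent at the first sort. The design should show whether lactate lowers IFNγ secretion by this enriched population.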